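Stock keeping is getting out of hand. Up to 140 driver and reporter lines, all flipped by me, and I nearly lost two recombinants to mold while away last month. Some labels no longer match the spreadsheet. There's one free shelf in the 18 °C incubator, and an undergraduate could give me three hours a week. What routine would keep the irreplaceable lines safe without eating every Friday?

Move the collection to 18 °C, keep duplicates of the irreplaceable lines, and give the routine flipping to the undergraduate. Start by sorting the stocks into those you can't replace, those in active use, and those you could reorder. Discard reorderable lines you haven't touched in a year, after checking that they are still available.

At 18 °C a generation takes about 19 days, so flipping every four weeks works for most stocks. Divide them into four trays and flip one each week. That is about 35 vials plus duplicates, which fits comfortably into three hours. Keep the previous vial until you see larvae in the new one. Lines in current use and weak stocks that struggle in the cold are better at room temperature, flipped every two to three weeks.

Keep each irreplaceable line as two copies, flipped two weeks apart and housed in different places, so that one incubator failure or bad food batch can't take both. Look after the second copy yourself, and send the most precious lines to a friendly lab.

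Fix the labels once, a tray per week. Give every stock a permanent number, print labels from a single spreadsheet, and move the label with the flies. Where the records disagree, set the vial aside and check visible markers, then confirm by PCR or a test cross before trusting it. Check that those two recombinants still carry both components.

Mold mostly wins in thin cultures, so use fresh food, transfer around 20 adults, and hold humidity near 60%. Rescue a moldy line by flipping the adults every two or three days for several rounds. Quarantine incoming stocks for two generations to keep mites out.

Flip alongside the student for the first month, with only one stock open at a time. After that, your share should be about half an hour a week. Before traveling, flip the precious lines a week early so you can see larvae before you leave.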